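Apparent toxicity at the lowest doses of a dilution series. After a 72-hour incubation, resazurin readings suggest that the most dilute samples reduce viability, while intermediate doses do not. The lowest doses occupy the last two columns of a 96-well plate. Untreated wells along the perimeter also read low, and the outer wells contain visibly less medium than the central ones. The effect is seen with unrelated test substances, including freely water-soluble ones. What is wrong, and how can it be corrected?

This is almost certainly an edge effect caused by evaporation. Over 72 hours the outer wells lose water, concentrating salts and slowing growth, and your lowest doses happen to sit there. The low untreated perimeter wells and the same result with unrelated substances make real toxicity very unlikely.

For the next run:

- Fill the 36 perimeter wells with 200 µL of sterile PBS or water and use only the inner 60. Raising the culture volume to 150 to 200 µL also makes any loss matter less.
- Keep the incubator water pan full and put the plates away from the door and fan, ideally in a vented box with damp sterile towels.
- Leave freshly seeded plates level at room temperature for 20 to 30 minutes before incubating, since uneven warming makes cells settle unevenly in outer wells.
- Spread vehicle controls across the plate and vary the dose positions between repeats, so that dose and location are no longer linked.
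- Replace the spent medium with an equal volume of premixed resazurin medium in every well, because unequal volumes distort the reading. Include cell-free blanks.

The quickest confirmation is to run one plate with the dilution series reversed, alongside a plate of untreated cells. The dip should stay with the last columns whatever they contain. On the untreated plate, aim for a coefficient of variation below about 10% across the inner wells, with no trend by row or column.

If a gradient remains, check the incubator humidity, then try a gas-permeable seal or plates with a fillable moat. These are also the best options if you need all 96 wells. A decline that follows seeding order points instead to cells settling in the reservoir, so remix between columns.

Repeat the affected experiments rather than correcting them mathematically, especially if perimeter wells served as controls, because that would have inflated every calculated viability and could have shifted your IC50 values.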